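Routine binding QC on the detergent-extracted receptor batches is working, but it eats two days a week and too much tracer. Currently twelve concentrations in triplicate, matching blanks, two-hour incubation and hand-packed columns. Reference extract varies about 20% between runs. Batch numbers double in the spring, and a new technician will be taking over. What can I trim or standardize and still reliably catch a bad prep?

I'd replace the routine curve with two tracer concentrations, one near Kd and one at five to ten times Kd, each with triplicate totals and duplicate blanks. That takes you from 72 tubes to 10. The high point, per milligram of protein, tracks active receptor, while the low-to-high ratio flags a substantial affinity change. First, pull those two points from your old curves and check that they would have caught the bad batches.

Run a single-use aliquot of one large reference extract, stored at minus 80 °C, every time, and chart its results. With 20% variation, reasonable starting limits are to pass above 70% of reference, repeat at 50 to 70% and fail below 50%. Keep full curves for odd ratios, repeated borderline results and changes of construct, detergent or tracer lot.

Hand-packed columns are a likely source of both labour and scatter, so switch to prepacked desalting columns or 96-well gel filtration plates. PEI-treated glass fibre filters are cheaper if they retain your receptor. Compare either with the current method on three batches. Keep the two-hour incubation, which costs no hands-on time, but fix the temperature, detergent concentration and protein input, with under 10% of tracer bound.

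Give the technician a one-page protocol and a locked spreadsheet, and test all batches in one weekly session. For the handover, have them run blinded samples, including a deliberately heat-damaged one.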